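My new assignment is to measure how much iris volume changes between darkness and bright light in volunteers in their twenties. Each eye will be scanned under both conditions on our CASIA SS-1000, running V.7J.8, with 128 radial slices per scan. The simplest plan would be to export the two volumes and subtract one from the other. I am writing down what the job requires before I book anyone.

Subtraction cancels an error only when it is equal in both scans. In older, undilated eyes in darkness, this software drops tissue at the root and pupil margin, and averages 7-10% less iris than an expert traces. I should expect something similar, but young eyes and constricted pupils call for a check.

I will look at both borders in every scan. Two of us will also independently edit about ten eyes under both lighting conditions, covering our narrowest and widest angles. On each slice we will take the iris to the ciliary body junction and pupil margin, reset the recess to the angle's apex, and mend the posterior iris and anterior lens lines before recomputing.

For each eye I will calculate dark minus light volume, then compare how far editing moves that difference with how far apart we two are. If the shift matters and clearly exceeds our disagreement, we edit every scan. If it is negligible and we agree closely, I keep the automatic differences. If we disagree by as much as we correct, I report the volumes and their change as uncertain.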